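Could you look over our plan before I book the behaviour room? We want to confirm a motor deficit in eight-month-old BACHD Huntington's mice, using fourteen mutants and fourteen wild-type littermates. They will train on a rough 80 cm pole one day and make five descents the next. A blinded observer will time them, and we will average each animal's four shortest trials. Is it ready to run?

Your only measurement is a number that can improve for several different reasons. Whenever a second trait feeds a score, a group with plenty of that trait gets credited with whatever the score is named for. Ecologists meet this in merged land cover maps, where a low forest score can mean either few trees or disagreement among the source maps. Species in badly mapped places then seem to shun forest.

For you, the second trait could be sliding, weak braking or eagerness to leave a height, although these explanations are untested. Any of them would flatter your mutants, and keeping the shortest trials could favour slides.

BACHD mice can indeed descend faster than controls from 2 to 12 months, despite rotarod deficits. Other laboratories' findings are mixed, so pilot your pole first and use a two-sided test. Film the trials, score starting latency, turning and total time separately, and count slides and falls. Analyse controlled descents on their own as well, reporting exclusions by genotype. Add rotarod or beam slips to establish the deficit, and don't accept a quicker descent with more errors as better coordination.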